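With a hundred million bacteria per millilitre, germ-free mosquito larvae can reach adulthood as successfully on a metabolic mutant as on its parent strain. With a thousand, the mutant falls short. The heavy inoculum probably arrives carrying nutrients, which make a useful pathway look dispensable.

Now take a protein whose ligand we hope to find by a rise in melting temperature. Even the right compound can give no rise, probably because ligand from the production host is still bound. Thorough dialysis can reveal the binding. In both cases, something that came along with the preparation seems to conceal what we are testing.

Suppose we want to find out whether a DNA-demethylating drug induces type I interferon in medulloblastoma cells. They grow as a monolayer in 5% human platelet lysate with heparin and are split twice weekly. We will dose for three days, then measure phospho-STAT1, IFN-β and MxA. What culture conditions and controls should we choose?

Ask what else the cells receive. One ingredient is an undefined extract, and an extract that supplies the input under study will narrow the gap between treated and untreated. The lysate would be our heavy inoculum, and the cells our occupied protein. We might abandon an active drug.

In glioblastoma cells, platelet lysate can itself activate IRF3 and raise IFN-β and MxA. For medulloblastoma, that is a suspicion to test. Don't borrow the mosquito remedy of using less, because glioblastoma cells still signal at 2.5%. Instead, move cells into 10% fetal bovine serum without heparin. Nobody knows how fast activation fades, so start with two or three passages. Compare undosed cultures in serum, serum plus heparin, and lysate, at equal density, using serum as the common reference. If lysate reads higher, run the drug experiment in serum once that baseline is low and stable.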